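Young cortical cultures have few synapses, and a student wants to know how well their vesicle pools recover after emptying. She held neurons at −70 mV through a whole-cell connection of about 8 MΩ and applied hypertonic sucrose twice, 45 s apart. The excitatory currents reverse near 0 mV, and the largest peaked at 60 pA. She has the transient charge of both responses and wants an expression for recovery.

A synaptic conductance g, driven by voltage V through access resistance R, passes I = gV/(1 + gR). If sucrose raises R by ΔR, an identical second conductance therefore gives a peak ratio of 1/(1 + I × ΔR/V), where I is the first peak. With nanoampere currents, this can mimic incomplete refilling.

Here I is at most 60 pA. Even if R doubled, I × ΔR would be about 0.5 mV out of 70 mV, a loss below 1%. The usual expression therefore stands, and recovery is the second charge divided by the first.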